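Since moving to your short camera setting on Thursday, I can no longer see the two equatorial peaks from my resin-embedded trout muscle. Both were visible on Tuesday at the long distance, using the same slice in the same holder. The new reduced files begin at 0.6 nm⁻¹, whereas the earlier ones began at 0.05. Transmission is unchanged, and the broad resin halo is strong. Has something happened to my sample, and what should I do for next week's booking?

Your sample is almost certainly fine. The short setting starts at 0.6 nm⁻¹, and the two equatorial peaks of embedded muscle usually lie between about 0.2 and 0.5 nm⁻¹, so they now fall behind the beamstop or its mask. The unchanged transmission and strong halo show that the beam is still passing through the slice.

To confirm it, read the peak positions from Tuesday's curves. If both are below 0.6 nm⁻¹, that explains it. Reprocessing Thursday's data will only help if the raw images show that the mask was much larger than the beamstop shadow.

For next week, I would do the following:

- Request Tuesday's long distance and beamstop now, so the changeover can be scheduled. Specify coverage of at least 0.1 to 0.8 nm⁻¹, which leaves background on both sides of the peaks.
- Collect fresh silver behenate and resin-only patterns, since the camera will have moved.
- Run the same slice first with Tuesday's exposure. If the peaks are still missing, do a coarse raster to check that you are hitting tissue, as bare resin has similar transmission.

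The short setting is only worth booking as well if you want wide-angle information, in which case finish all the long-distance measurements first.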